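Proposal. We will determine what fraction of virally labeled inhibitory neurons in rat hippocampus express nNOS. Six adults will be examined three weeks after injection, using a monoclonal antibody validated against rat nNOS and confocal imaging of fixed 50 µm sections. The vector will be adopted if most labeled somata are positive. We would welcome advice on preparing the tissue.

Review. The obvious concern, whether the antibody recognizes the rat protein, is answered by its validation. I am more interested in the fact that each cell's identity will rest on one binding site in chemically altered material. When such a site is covered, the molecule goes uncounted however much is there. On blots, for instance, one antibody under-reads the lipid carrier ApoE when it bears sialic acid sugars, possibly because they obscure its foothold, and removing them raises the signal.

Here the alteration is fixation. In mouse hippocampus, routine 4% paraformaldehyde (PFA) reveals nNOS in only about half as many labeled inhibitory somata as brief 1% PFA, probably through epitope masking. Rat tissue and this antibody may differ, but I suspect an undercount that could condemn a good vector.

Please reduce the concentration as well as the time. Immerse fresh blocks in 1% PFA in 0.1 M phosphate buffer, pH 7.4, at 4°C, without prior 4% perfusion. Try one, two and four hours, keeping the shortest that preserves structure and reporter throughout. Stain 4% tissue in the same batch, which should give lower overlap if my suspicion holds. Pyramidal cells stain in lightly fixed mouse tissue, so choose another negative control. Inspect processes too, and present the somatic count as a minimum.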